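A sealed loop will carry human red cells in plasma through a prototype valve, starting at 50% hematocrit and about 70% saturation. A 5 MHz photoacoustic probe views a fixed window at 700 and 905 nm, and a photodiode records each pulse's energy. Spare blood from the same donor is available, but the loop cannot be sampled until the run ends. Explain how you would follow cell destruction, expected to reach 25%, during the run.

Model answer: Laser fluctuation is the obvious concern, but the photodiode allows every amplitude to be normalized.

The important feature is that an absorber moves from densely packed particles into the surrounding liquid while its amount stays fixed. This need not leave the signal fixed. Fewer particles scatter less light, which may reduce energy deposition near the surface, though the mechanism is not established.

Here the valve releases hemoglobin from red cells, and the signal is known empirically to fall. Assuming that a sealed loop must give constant amplitude would mean overlooking a usable measure of damage, or mistaking it for hemoglobin deposited on the valve.

Apparent total hemoglobin tracks intact-cell hematocrit, decreasing by about 1% per percent lysed, so it can estimate lysis against a known baseline. Before starting, measure spun hematocrit and both amplitudes. Solve the two absorption equations for oxygenated and deoxygenated hemoglobin, and call their sum T0. Repeat during the run to obtain T, and calculate 1 − T/T0. Since this tends to overestimate heavier lysis, correct it with standards covering 0–30%, made by mixing the spare blood with its fully lysed, clarified portion. Establish a detection limit from replicates, expecting 20% lysis to be clear but 6% often to be missed. Finally, assay total hemoglobin independently to exclude true loss.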